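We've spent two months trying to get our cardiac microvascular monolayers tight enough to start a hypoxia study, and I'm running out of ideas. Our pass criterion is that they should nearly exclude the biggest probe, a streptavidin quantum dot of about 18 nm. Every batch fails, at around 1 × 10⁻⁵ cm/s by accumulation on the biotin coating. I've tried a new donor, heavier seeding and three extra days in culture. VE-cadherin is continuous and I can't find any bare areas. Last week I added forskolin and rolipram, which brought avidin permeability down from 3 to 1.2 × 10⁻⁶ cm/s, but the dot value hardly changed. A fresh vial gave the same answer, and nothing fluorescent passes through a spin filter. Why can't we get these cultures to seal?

Your cultures have probably sealed already, and the dots are most likely bypassing the junctions. Size predicts permeability only among probes that share a route. Polymer-coated streptavidin dots appear to cross cultured endothelium through the cell bodies, so they can read several times higher than avidin and barely respond when junctions tighten. Continuous VE-cadherin and the 60% fall in avidin permeability both indicate a working, responsive barrier.

That route isn't firmly established, so check it in your cells. Overlay the dot signal on cell outlines and nuclei. Diffuse signal sparing the nuclei suggests passage through cells, while lines and corner spots indicate junctions.

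Dots stuck to or taken up by cells can look similar, so run normal dots beside dots preincubated with excess free biotin (about 100 µM for 30 minutes), on both monolayers and cell-free coating. Signal that survives blocking only where there are cells is cell-associated, and confocal side views near the nuclei should show it above the substrate. If blocked dots also stick to bare coating, you have nonspecific adsorption. For either, try 1% BSA and subtract the blocked control. If blocking removes nearly everything, the dots are probably reaching the coating. To exclude a conversion error, check the donor concentrations, recalibrate both probes against known surface amounts and check that avidin capture isn't saturating, which would understate its permeability.

I would drop dot exclusion as the pass criterion. If you want a large junctional probe, use a protein such as PE-NeutrAvidin. Once avidin capture checks out as linear, start the hypoxia study using a reproducible avidin baseline, continuous junctions and a clear thrombin response. Leave out forskolin and rolipram, which could mask the hypoxic leak.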